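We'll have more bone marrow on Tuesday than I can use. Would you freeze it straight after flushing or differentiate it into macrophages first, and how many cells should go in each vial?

I'd freeze it straight after flushing, at about 10 million nucleated cells per 1 mL vial. The progenitors recover well and expand after thawing, and the femurs and tibias of one mouse usually give three to five vials.

- Pass the marrow through a 70 µm strainer, count it and spin at 300 g for 5 minutes. Red cell lysis is optional.
- Resuspend in cold 90% FBS with 10% DMSO, and move the vials promptly to -80 °C in a controlled-rate container. Transfer them to liquid nitrogen within a few days.
- Thaw quickly at 37 °C, dilute into 10 mL of warm medium and spin out the DMSO.
- Plate each vial in two 10 cm non-tissue-culture-treated dishes with about 20 ng/mL M-CSF or your usual L929 supplement. Feed on day 3 or 4 and use around day 7, expecting a somewhat lower yield than from fresh marrow.

Freezing differentiated macrophages is better when you need cells at short notice. Freeze those on day 6 or 7 at about 5 million per vial, and allow one or two days of recovery in M-CSF, bearing in mind that they expand very little.

Keep each mouse separate to preserve biological replicates, and test-thaw one vial before relying on the batch.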